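A brain imager would naturally assume that low average head motion means a clean scan. Yet if that average is taken after spoiled frames are deleted, it leaves out the largest movements. The number of deleted frames must be examined too. Whenever a step removes the very thing being measured, inspecting what is left gives too small an answer.

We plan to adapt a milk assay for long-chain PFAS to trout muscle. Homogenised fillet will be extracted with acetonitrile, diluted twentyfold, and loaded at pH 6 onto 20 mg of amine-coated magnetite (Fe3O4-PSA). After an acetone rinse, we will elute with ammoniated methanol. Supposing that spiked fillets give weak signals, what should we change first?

The signal is read downstream of a disposal step, so a shortfall may lie in the waste. Our rinse is the counterpart of frame deletion, though the likeness is only logical. It may strip PFAS, leading us to abandon a sorbent that captured them well. And whereas spoiled frames should stay out, this reject may be the best sample.

In milk work, these particles release long-chain PFAS into acetone without any base, so they cannot be trusted through an organic wash like a weak anion-exchange cartridge. The basic eluate probably holds only a remnant. For trout, this is a suspicion to test.

1. Freeze spiked extracts and blanks at −20 °C for an hour, and filter before loading.
2. Sonicate the loaded particles in 2 mL of acetone for 30 seconds.
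3. Measure every fraction, including the spent loading solution, adding labelled standards only after separation.
4. If the acetone holds the spike, adopt it as the eluate and submit it in fluoropolymer-free packaging.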